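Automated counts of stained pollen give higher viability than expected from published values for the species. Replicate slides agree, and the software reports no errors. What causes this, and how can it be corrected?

The likeliest cause is that the software misses aborted grains. They are pale, small and often collapsed, so they fall below the threshold or fail the size and circularity filters. Replicates still agree because they share the bias. The quickest test is to hand count about ten of the same images and compare viable and nonviable totals separately, with the detected outlines overlaid.

If the hand counts give lower viability, the analysis is at fault. Where pale grains have no outline, correct the background, relax the threshold and lower the size and circularity limits for the total count. Where they are detected but called viable, reset the color cutoff using known good and aborted grains. Check too that watershed isn't splitting full grains in two, and that small stained blobs beside them aren't being counted. These blobs, probably expelled cytoplasm, occur in some grapevine cultivars and possibly other plants. With fuchsin and malachite green staining, they add to the viable count (green channel) but not the total (red channel). If you see them, raise only the viable minimum area, to just below the smallest real viable grain, so small aborted grains stay in the total. If simple thresholds fail, train a classifier in ilastik or Labkit, and aim for agreement within about five points on fresh images of each genotype.

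If the hand counts agree with the software, look at the preparation. Empty grains are easily lost in washing or centrifugation, and they can stay in the anther or drift to the coverslip edges. Compare your usual slide with whole anthers crushed directly in stain, counting at least 300 grains from edge to edge. If that reads lower, drop the washes and mix just before mounting. Overstaining can also make aborted grains look full, so try a shorter staining time.

If both checks pass, the counts are probably right and the comparison is the problem. Alexander stain and acetocarmine show that cytoplasm is present, even in dead pollen, so they usually read higher than germination tests or fluorescein diacetate. Check which method the published work used, and run it on fresh pollen alongside yours. With an enzyme-based stain, include a heat-killed control, which should be negative.

Genotype, weather and flower age also shift viability considerably, so a validated result can simply be higher than the published one. Report it as stainability, and use germination or seed set if you need evidence of function.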